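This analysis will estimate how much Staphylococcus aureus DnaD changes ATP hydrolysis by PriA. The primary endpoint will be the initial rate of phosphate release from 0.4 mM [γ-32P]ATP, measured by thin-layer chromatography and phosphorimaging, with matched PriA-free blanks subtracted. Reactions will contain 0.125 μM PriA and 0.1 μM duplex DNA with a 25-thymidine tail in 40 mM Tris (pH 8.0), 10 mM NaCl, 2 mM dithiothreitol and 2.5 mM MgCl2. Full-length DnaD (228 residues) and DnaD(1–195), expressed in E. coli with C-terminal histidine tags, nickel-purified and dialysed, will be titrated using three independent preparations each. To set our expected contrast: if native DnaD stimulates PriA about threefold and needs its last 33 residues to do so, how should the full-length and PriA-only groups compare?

Let's write down what we are comparing: PriA plus DnaD minus its blank, against PriA alone minus its blank. The first difference besides DnaD itself is whatever came through the nickel column with it. A single purification step can leave E. coli ATPases, and their activity would rise with the titration just as stimulation does. However, each matched PriA-free blank contains the same DnaD preparation, DNA and ATP, so that hydrolysis subtracts out, along with free phosphate in the label. Cancellation would fail if contaminants consumed much of the ATP, but measuring initial rates at low conversion guards against that.

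Next, our DnaD has a histidine tag beside the region that matters, and native DnaD does not. Could it block the contact or create a new one? The truncated protein's tag doesn't fully control for this, because it sits in a different setting. Still, to erase the effect, a few flexible residues would have to disable a 33-residue region, and to invent one they would have to activate PriA themselves. At pH 8.0 the histidines are largely uncharged, so they offer little extra attraction to DNA. A modest change in affinity is more plausible, and that would mostly move the concentration at which our titration levels off.

Finally, adding DnaD adds dialysis buffer, which could matter against only 10 mM NaCl. Making every reaction up with the same volume of that buffer takes care of it as part of ordinary matching.

So we should expect full-length DnaD to raise the blank-corrected initial rate to about three times the PriA-only rate once enough is present, with smaller increases lower in the titration. DnaD(1–195) should stay close to PriA alone. Roughly 3:1 is a sound contrast to plan around.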